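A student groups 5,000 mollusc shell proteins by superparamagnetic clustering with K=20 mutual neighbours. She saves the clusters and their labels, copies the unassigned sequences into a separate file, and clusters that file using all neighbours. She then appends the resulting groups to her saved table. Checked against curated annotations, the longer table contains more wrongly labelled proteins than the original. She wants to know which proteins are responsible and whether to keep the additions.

**1. What must she establish first?**

She must establish which sequences entered the second run. When everything is reclustered at a much larger K, established clusters gain edges, and their members can supply most of the added errors. Her second run contained only unassigned sequences, so the original memberships and labels could not change.

**2. Where did the extra wrong labels come from?**

They came from the newly clustered proteins, just as one would ordinarily assume. In general, the error change equals the change among shared sequences, plus errors among gained sequences, minus former errors among lost sequences. Here the shared change is zero and nothing was lost, leaving only the newcomers. There is no damage to earlier clusters to investigate or repair.

**3. How should she decide whether to keep them?**

She should divide the number of wrongly labelled additions by the number of additions she could score, then weigh that rate against the coverage gained. If it suits her purpose, she can keep them. Otherwise, she should review or omit the new groups.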